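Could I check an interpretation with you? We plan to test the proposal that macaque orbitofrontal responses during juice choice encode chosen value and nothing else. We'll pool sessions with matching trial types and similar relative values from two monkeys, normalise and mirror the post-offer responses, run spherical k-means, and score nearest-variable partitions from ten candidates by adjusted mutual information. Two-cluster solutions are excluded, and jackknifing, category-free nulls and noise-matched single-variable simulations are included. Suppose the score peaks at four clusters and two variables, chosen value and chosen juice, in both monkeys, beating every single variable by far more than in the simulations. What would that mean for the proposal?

The first thing I would ask is whether your processing could turn one signal into four clusters. Mirroring gives every response an opposite twin, so a pure chosen-value population should form two opposed clouds. Excluding two-cluster solutions then forces k-means to split those clouds, which could hand a second variable an unearned advantage. But your single-variable simulations, put through the same analysis, face that same handicap, and the observed advantage is far larger. Four clusters is also just what two mirrored variables should produce.

Pooling is another possible source of structure, since chosen value depends on each session's exchange rate between the juices. Mixing very different rates could produce differences between responses that line up with juice identity. You have matched trial types and kept relative values similar, though, so the remaining mismatch should mostly broaden the value clusters. It is unlikely to create a separate pair aligned with a binary juice variable in both animals.

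Then there is the correlation between the candidates. If the preferred juice tends to be chosen on high-value trials, a saturating value response might somewhat resemble a juice response. However, a value-only neuron must respond alike to equally valued choices of different juices, whereas a chosen-juice pattern steps at the switch in choice and stays flat as quantity rises. Across the usual range of offers, curvature is a poor imitation of that. Normalising removes baseline and gain without introducing such a step, and although it magnifies noisy responses, your noise matching and category-free nulls address that.

So I would read the result as strong evidence against the proposal that these responses encode chosen value and nothing else. Chosen value remains supported, but some responses also carry information best described, among your ten candidates, as which juice was chosen. That does not establish that these are the only two variables represented, and rejecting the proposal does not require it to. With the agreement between monkeys, I would report that conclusion confidently.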